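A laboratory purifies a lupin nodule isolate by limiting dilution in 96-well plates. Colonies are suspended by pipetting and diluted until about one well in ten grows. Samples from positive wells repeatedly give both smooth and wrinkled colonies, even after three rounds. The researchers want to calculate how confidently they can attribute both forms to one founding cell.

Dilution distributes particles, each of which may contain several cells. With a mean of m viable particles per well, the empty fraction is exp(−m). Here m = −ln(0.9), or about 0.105. The probability that a positive well received exactly one particle is m × exp(−m)/(1 − exp(−m)), about 0.95.

Now let c be the fraction of particles containing two different organisms. The chance of a single, unmixed founder becomes 0.95 × (1 − c). Well counts reveal nothing about c, and further dilution need not reduce it. If partners reassociate during growth, every round can fail alike. Plant passage offers no guarantee either, since nodules can be shared.

The remedy must therefore reduce c. Suspend a colony in buffered sodium deoxycholate, vortex for five minutes at maximum speed, and then dilute. Clumping is the probable but untested mechanism, so compare several weak detergent concentrations with none, and require both types to survive.

Grow the descendants for at least a week, replate them and compare fingerprints. Distinct lines that breed true indicate a mixture. Matching lines that regenerate both forms favour dimorphism.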